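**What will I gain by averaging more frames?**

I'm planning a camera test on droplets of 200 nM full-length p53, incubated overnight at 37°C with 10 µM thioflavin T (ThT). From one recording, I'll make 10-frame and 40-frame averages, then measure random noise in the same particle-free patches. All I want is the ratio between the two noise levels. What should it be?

**Best answer**

Your label is present while its target forms, an arrangement that can change the outcome being observed. In fly eyes, for instance, a reporter gene can deepen the developmental defect it was meant to display.

Something of that kind is likely here, since 10 µM ThT inhibits dilute p53 aggregation, probably by binding assembling protein. Anyone measuring aggregation would get low counts, and should use the minimum dye needed, starting at 1 µM.

To mislead you, though, the lost aggregates would have to enter your answer. You are comparing the same empty pixels from the same recording, so they don't. Independent noise falls with the square root of the frame count, and four times as many frames should roughly halve it. Keep your droplets as they are, and expect a ratio near two.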